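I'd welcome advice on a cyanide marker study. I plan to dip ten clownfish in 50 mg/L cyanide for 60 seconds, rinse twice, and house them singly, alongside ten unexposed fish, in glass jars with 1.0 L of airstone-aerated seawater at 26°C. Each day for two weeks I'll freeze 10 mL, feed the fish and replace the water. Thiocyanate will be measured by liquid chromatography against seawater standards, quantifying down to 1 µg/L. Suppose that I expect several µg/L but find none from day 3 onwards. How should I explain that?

Your samples come from water that has been aerated for up to 24 hours, so a negative result depends on thiocyanate lasting that long. It should. Unlike hydrogen cyanide, which bubbling readily strips out, thiocyanate is fully ionised at seawater pH and is not volatile. It is also very soluble, has little affinity for glass, especially amid so many competing ions, and is not appreciably oxidised by air at 26°C. Some bacteria degrade it, but jars with daily water changes and no mature biofilter are unlikely to remove most of it from all ten cultures every day. Loss from the water is therefore a poor explanation for several µg/L falling below 1.

The straightforward explanation is that, from day 3, each fish releases less than about 1 µg per day, which is your quantification limit multiplied by the 1.0 L volume. A small fish can take up only a limited dose in 60 seconds and survive, whereas several µg daily for two weeks would require tens of µg of thiocyanate. If days 1 and 2 are positive relative to the unexposed fish, that points to a brief pulse of excretion, removed by your water changes.

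Report that thiocyanate was not quantifiable from day 3 to day 14 and that, under these conditions, testing the holding water does not reveal exposure beyond the first two days.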